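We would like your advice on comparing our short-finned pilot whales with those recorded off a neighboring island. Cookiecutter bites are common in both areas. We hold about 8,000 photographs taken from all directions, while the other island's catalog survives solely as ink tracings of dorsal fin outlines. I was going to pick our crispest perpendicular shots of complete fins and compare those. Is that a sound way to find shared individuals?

Yes, use the perpendicular shots. Angled views earn a place when you can compare the hollows left by healed bites, which may be more visible from ahead or behind. The other catalog contains only outlines, so it offers no body scars to compare, and an angled fin would just be foreshortened.

Select a sharp, unobstructed broadside image of each distinctive fin, trace it, and bring it to the same size and orientation as their drawings. Compare notch shapes and positions, and accept a shared individual when two examiners agree.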